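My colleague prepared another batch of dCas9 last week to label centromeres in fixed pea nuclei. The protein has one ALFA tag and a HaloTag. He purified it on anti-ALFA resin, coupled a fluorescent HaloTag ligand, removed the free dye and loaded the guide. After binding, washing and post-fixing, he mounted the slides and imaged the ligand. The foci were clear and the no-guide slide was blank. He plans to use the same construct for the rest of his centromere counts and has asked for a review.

His plan is sound, and he should keep the construct.

The number of ALFA tags deserves attention when those tags generate the image by recruiting an anti-ALFA minibody and a fluorescent secondary antibody. In that arrangement, a short array leaves much of the possible signal unused. Six tags at each terminus are about twice as bright as three at each terminus, although twelve at each terminus give weaker labelling and more background.

Here the fluorescence comes from the ligand attached to the HaloTag. The ALFA tag finished its job on the purification resin, and nothing applied to the slides detects it. Adding copies would leave the amount of dye per protein unchanged while costing him a round of cloning and purification.

He can proceed with ordinary counting. He should hold protein concentration and imaging settings constant, collect stacks through whole nuclei, and apply one detection threshold across comparable slides. A no-guide slide in each run will continue to show whether free dye or nonspecifically bound protein is producing spots.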